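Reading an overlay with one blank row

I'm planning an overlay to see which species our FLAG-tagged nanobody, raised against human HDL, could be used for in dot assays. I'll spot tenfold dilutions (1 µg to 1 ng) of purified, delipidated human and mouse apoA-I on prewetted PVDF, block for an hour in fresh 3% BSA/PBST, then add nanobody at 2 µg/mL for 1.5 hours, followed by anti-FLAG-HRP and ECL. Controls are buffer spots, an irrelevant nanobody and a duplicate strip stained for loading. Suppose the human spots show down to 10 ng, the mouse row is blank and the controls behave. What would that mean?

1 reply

Start with the gap between the immunogen and your spots. The nanobody was raised against lipid-bound protein, and apoA-I changes shape when stripped of lipid and adsorbed to PVDF. Had both rows been blank, that would be a serious ambiguity. Human signal at 10 ng shows that the epitope survives this treatment well enough. The mouse protein might settle differently on the membrane, but you are choosing species for dot assays, so failure to bind in that format is exactly what you need to know.

Next, could the mouse protein simply be missing? It is a roughly 28 kDa amphipathic protein like its human counterpart and should stick well to wetted PVDF. Your stain probably won't show the lowest dilutions, but it only needs to confirm comparable top spots. A blank microgram of mouse protein beside a visible 10 ng of human protein is a gap of around a hundredfold or more, far beyond ordinary loading error.

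The blocker deserves a thought with this particular antigen, since BSA can carry traces of bovine apoA-I and lipid that might compete for the nanobody. Both rows see the same block and probe, however, and the human dilution series shows that plenty of active nanobody remains. Clean buffer spots and the irrelevant nanobody also argue against stickiness or the anti-FLAG reagent producing the positive row.

Finally, is such selectivity believable? Human and mouse apoA-I differ at roughly a third of their residues, and one or two changes in a nanobody's footprint can abolish useful binding. Nothing unusual has to happen to give your pattern.

I would take it at face value, with good confidence: the nanobody detects human apoA-I and does not usefully detect mouse apoA-I under these dot conditions, most likely because the epitope differs. The hundredfold figure describes detection on your membrane and isn't an affinity measurement. Run the overlay as planned, and if that is the result, list human as usable and mouse as unsuitable.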